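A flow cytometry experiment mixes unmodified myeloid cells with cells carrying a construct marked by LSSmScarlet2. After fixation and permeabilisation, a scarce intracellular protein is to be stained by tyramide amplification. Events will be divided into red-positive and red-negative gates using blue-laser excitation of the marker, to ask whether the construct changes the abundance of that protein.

Remove the hydrogen peroxide pretreatment from the staining plan. The reason follows from how events reach each gate.

The cytometer assigns a cell by the light it emits, so a carrier whose reporter has been quenched looks unmodified. With N carriers, U unmodified cells and a fraction f of carriers still above threshold, the positive gate holds fN events and the negative gate holds U + (1 − f)N. Any loss both selects high expressers and contaminates the control population. Merely 15 minutes of 0.3% peroxide at room temperature can darken LSSmScarlet2 entirely, giving f = 0, so diluting the block from 3% does not rescue the measurement.

Try a far-red conjugated secondary first. If amplification is essential, run unblocked cells with tyramide but no HRP conjugate to see whether their own peroxidase interferes. Tyramide buffer itself contains roughly 0.0015–0.003% peroxide, and tolerance of that dose is unknown. Develop briefly, then compare red intensity and percentage positive with a buffer-only aliquot. Should blocking prove unavoidable, gate on a validated anti-reporter antibody instead.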